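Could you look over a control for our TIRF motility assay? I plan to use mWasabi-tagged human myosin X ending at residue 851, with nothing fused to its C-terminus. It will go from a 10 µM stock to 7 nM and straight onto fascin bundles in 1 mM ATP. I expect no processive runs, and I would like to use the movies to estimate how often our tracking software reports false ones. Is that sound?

Yes, it is. Expecting no runs would be a mistake with full-length human myosin X, which walks on bundles after just such a dilution, despite autoinhibition and the micromolar Kd of its coiled-coil. Your protein stops at residue 851, however, so it lacks the entire dimerization region. It is single-headed in both the stock and the chamber, and has no partner head to hold on while it detaches.

Set up the control as follows.

1. Confirm in a gliding assay that the fragment is active.
2. Match the buffer, temperature, laser power and frame rate to those of your experimental movies.
3. Record unbleached fields. Expect spots to land and leave without sustained travel in one direction.
4. Apply the same minimum duration and displacement that you will use for real runs.
5. Divide the number of reported runs by the length of bundle and the recording time, giving events per micrometre per minute.

Look at kymographs of any flagged events, since software can join neighbouring landings into one track. Go ahead with this fragment as your negative control.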